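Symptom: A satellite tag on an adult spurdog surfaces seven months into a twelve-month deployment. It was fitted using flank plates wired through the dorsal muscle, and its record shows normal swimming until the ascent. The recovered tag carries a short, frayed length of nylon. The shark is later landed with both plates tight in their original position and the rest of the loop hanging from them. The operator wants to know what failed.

Diagnosis: The harness cord parted. Losses at this stage can also occur when wires travel out through thin muscle, taking the plates with them. That problem is countered by seating the front wire in the cartilage at the foot of the first dorsal spine, as any year-long fitting should. Here the plates never moved, which rules out pull-through for this loss.

Action: Record a broken harness. Look for sharp edges or wire ends where the nylon frayed, smooth any on the remaining sets, and replace worn cord.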